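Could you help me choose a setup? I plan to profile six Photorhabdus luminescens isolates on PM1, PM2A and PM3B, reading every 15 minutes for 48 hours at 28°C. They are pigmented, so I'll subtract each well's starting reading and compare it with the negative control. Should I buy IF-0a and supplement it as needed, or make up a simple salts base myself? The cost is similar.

Pigment is what most people would ask about, but your starting readings and negative controls give you a baseline for that.

The larger issue is that a fluid sold for bacteria in general will surround your cells in every test. Such a background can fail by lacking something or by suppressing the cells. Both faults produce weak signals throughout, so it is easy to keep adding nutrients when the base itself needs changing.

With your organism, the purchased fluid is the doubtful component. IF-0a is reported to inhibit Photorhabdus growth and respiration, although nobody has established why. Your isolates could appear to have narrow diets or elaborate nutritional requirements that they don't have.

Make your own base, and leave out ammonium, since the tested strains couldn't use inorganic nitrogen. Use modified M9 at pH 6.8, containing 12.5 mM Na₂HPO₄, 22 mM KH₂PO₄, 8.5 mM NaCl, 2 mM MgSO₄, 0.1 mM CaCl₂ and 1× Dye Mix A. Add 0.05% Casamino Acids for PM1 and PM2A. For PM3B, add 20 mM D-mannose and no Casamino Acids.

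The evidence covers very few strains, so first compare the two fluids on yours, with identical dye and cell density and both supplements in each. Weaker colour in IF-0a would implicate the fluid.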